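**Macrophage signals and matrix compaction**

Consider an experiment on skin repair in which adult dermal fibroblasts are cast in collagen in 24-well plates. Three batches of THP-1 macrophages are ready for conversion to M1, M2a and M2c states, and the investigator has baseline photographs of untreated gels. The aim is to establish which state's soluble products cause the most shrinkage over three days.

Save and assay the medium from the first 24 hours of polarisation. It holds the M1 pulse of TNF-α, IL-1β and IL-18. The customary practice of discarding it and collecting a day later can make distinct subsets appear equivalent. Yet it cannot be interpreted alone, because residual LPS/IFN-γ also changes compaction.

Measure those three cytokines along with IL-8, MCP-1, TGF-β, IL-12 and the polarising cytokines. For each subset, reproduce the average secreted concentrations with recombinant proteins, excluding the polarising agents. Separately, age the agents in cell-free medium for one day.

Give gels plain medium, early medium, aged agents, the recombinant mixture, or mixture plus agents, keeping serum equal. Photograph them daily and calculate percentage compaction as 100 × (1 − area/initial area). Only when mixture plus agents behaves like early medium should the mixtures alone be used to rank the subsets.

Support for this approach is narrow, so confirm secretion timing by also assaying a 24–48 hour collection. Defined mixtures say nothing about vesicles, lipids or unmeasured proteins.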